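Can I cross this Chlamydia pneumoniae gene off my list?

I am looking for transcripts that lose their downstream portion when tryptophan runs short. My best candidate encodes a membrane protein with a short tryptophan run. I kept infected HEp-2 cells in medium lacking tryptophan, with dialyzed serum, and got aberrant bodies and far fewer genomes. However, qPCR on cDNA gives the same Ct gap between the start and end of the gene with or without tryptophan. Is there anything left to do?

Keep it for now. You have shown that growth suffered, which can happen without polarity, the downstream loss you are seeking. In C. trachomatis L2, omitting tryptophan can bring on persistence and roughly 100-fold trpRBA induction without the ytgCR polarity that indolmycin or interferon-gamma causes. Presumably the host still supplies enough tryptophan to charge some tRNA. Evidence is limited to one gene, with no known severity threshold, so check it in your species as follows.

1. Inhibit tryptophanyl-tRNA charging with indolmycin, leaving tryptophan out because it competes. The L2 recipe is 120 µM from 8 to 28 hours after infection. Adjust it for your slower organism.
2. Run complete medium and dropout medium plus vehicle alongside it. The latter reveals what the drug adds.
3. Confirm with interferon-gamma, which makes the host destroy tryptophan. Begin around 0.5 ng/mL in HEp-2 cells and titrate dose and timing.
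4. Put one amplicon before the run and one after it, both inside the gene, with efficiencies of 95–105%. Compare 2^(Ct5′ − Ct3′) across treatments.
5. Above all, demonstrate polarity in a positive control. Try ytgD:ytgA, with L2 in parallel until you know that it responds in C. pneumoniae. Look for a drop from the fed baseline, since L2 ytgD starts at least fivefold lower. Keep indolmycin regardless, because an operon can polarize without a shift inside a gene.
6. Test equally spaced amplicons in a tryptophan-free gene and one with scattered tryptophans. Choose the shortest exposure that moves your positive control, as long treatments can blur specificity.
7. If you suspect Rho, add 25 µg/mL bicyclomycin for the last four hours and check that ytgD:ytgA recovers. Failure to rescue your candidate would not exclude termination.

A flat candidate beside a shifted control is a useful negative. A falling ratio could reflect termination or decay, and blaming particular codons requires mutating them. Today, you can report only that medium withdrawal produced no detectable polarity.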